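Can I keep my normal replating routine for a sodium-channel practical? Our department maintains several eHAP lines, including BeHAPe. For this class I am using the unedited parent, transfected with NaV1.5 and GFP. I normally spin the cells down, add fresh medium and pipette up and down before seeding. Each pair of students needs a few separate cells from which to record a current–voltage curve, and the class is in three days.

Yes, resuspend in fresh medium and pipette until the cells come apart, just as you do now. Then seed lightly enough that students can find green cells with no neighbors touching them. That handling causes trouble in BeHAPe, where it produces blebs that obstruct sealing and calls for week-old conditioned medium and dispersal through 10 µm mesh. You are using the unedited parent, which lacks this tendency, so those extra steps are unnecessary. Have the students check for a gigaohm seal before breaking in, and keep your class date.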